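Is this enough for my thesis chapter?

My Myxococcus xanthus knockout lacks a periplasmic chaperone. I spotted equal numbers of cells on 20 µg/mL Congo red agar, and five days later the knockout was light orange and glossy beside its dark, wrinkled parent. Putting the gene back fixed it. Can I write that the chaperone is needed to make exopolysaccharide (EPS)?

That sentence could mistake poisoned cells for cells that lack EPS. Even your routine dose can inhibit a mutant with a faulty envelope, and adding the gene back would cure either problem.

Spread serial dilutions of each strain with and without Congo red, and divide the titer on dye by the titer on plain agar. Also test calcofluor white and trypan blue separately, including an EPS-negative control. If the knockout's ratio falls below the parent's but both stains look normal, report dye sensitivity with no detectable EPS defect. Claim reduced EPS if both are weaker despite comparable growth.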